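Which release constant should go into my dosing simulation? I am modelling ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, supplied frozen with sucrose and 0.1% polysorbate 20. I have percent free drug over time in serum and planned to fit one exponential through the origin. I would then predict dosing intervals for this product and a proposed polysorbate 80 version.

That fit would mistake an initial burst for fast release. Enter time-zero free drug, B, as immediately available, and fit your constant to 100 × (R(t) − B)/(100 − B), where R is percent free drug. Surfactant mainly raises B. Freezing crystallizes the remainder, which releases at around half its unfrozen rate. This is in vitro behaviour, so dosing predictions need validation.

Hold off on simulating polysorbate 80. Unlike polysorbate 20 or Brij 30, it can agglomerate these liposomes on freezing despite sucrose. Test-freeze it and check for deposits or clouding first.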